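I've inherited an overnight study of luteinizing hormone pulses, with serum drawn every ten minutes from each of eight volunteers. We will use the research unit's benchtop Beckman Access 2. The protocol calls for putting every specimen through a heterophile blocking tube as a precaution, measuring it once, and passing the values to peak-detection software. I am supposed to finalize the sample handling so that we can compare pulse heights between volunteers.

Blanket pretreatment could distort those heights. The Access 2 shares the DxI's LH chemistry, where blocking leaves most sera nearly unchanged but spuriously multiplies some by 2 to 40. Rescaling can't repair that, so I'll measure untreated serum and send doubtful specimens for Roche testing.

Evidence in healthy volunteers is thin. To check our tubes, I'll compare treated/untreated ratios on both platforms for every volunteer and several interference-free controls. Any Beckman-only increase beyond 2.8 times the replicate coefficient of variation is a probable artifact and never a corrected value.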